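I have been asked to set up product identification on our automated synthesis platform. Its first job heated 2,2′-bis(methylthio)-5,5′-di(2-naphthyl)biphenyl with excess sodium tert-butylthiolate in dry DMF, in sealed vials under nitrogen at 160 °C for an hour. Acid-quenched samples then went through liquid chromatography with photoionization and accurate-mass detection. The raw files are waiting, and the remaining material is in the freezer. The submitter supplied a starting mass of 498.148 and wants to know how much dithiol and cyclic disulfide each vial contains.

The software will report only the formulas I enter, and both requested products assume that two sulfurs survive. With this 2,2′ arrangement, hot thiolate can remove one sulfur and leave a dibenzothiophene as the main product. A search for just those two targets could find minor components and miss most of the material.

I will therefore establish the sulfur count of each major peak first. My targets are M − 28.031 for the dithiol, M − 30.047 for the disulfide and M − 62.019 for the dibenzothiophene, which I think most likely. The neutral masses come to about 470.12, 468.10 and 436.13. I will search for both radical cations and protonated molecules, and check that every large UV peak is accounted for.

The source conditions must be gentle. If the one-sulfur ion coelutes with a two-sulfur ion, it might be a fragment, and I will send purified material for sulfur analysis.

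I also want a proton spectrum of the main component in CDCl₃. Losing SMe and retaining symmetry fits all three products, and absent SH fits two. The useful protons are those ortho to the biaryl bond, with couplings of about 2 Hz or less. A shift well above δ 8 suggests the bay of a planar dibenzothiophene, provided I distinguish the naphthyl signals and compare similarly substituted compounds.

Borohydride offers a cross-check, since it should reduce a disulfide reversibly and leave a dibenzothiophene alone. For an authentic standard, I would brominate dibenzothiophene at positions 2 and 8, carry out a Miyaura borylation and use Suzuki coupling with 2-bromonaphthalene. Then I would compare spectra and retention times.

Precedent for the closure is slight, with no established scope or temperature threshold. If the submitter needs both sulfurs retained, I will queue cooler and shorter runs and follow all three masses.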